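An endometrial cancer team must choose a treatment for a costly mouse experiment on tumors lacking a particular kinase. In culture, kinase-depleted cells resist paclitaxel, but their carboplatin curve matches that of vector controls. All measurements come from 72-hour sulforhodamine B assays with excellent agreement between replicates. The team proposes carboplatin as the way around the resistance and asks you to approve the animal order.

**1. What does the order assume, and do the data establish it?**

It assumes that depleted cells remain carboplatin-sensitive, which is still unknown. Matching three-day curves can hide resistance of around tenfold, probably because cells destined to die are still present and stainable. Replicates all share that problem, and the paclitaxel result validates the schedule for paclitaxel alone.

**2. What should happen before any mice are ordered?**

Expose both lines to carboplatin for 72 and 120 hours side by side, at least three separate times. Include lower doses, seed so that untreated cells grow throughout, and fix a starting plate. Normalize each line to its own untreated wells, then divide the depleted IC50 by the control IC50 at each time.

**3. How would the outcome affect the choice?**

Late resistance that survives growth-rate correction and is confirmed by colony formation would undermine the case for carboplatin. Continued overlap would support proceeding, with no effect detected through 120 hours. Either is possible, since evidence for masking is sparse, and a few plates cost far less than a misdirected animal experiment.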